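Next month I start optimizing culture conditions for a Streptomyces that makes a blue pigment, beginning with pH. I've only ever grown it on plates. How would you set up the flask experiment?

I'd compare pH 6.0, 6.5, 7.0, 7.5 and 8.0 in triplicate, using the liquid version of whichever agar gives you the best blue. Streptomyces shifts the pH considerably, so buffer with 50 to 100 mM MES for 6.0 and 6.5, and MOPS above that. Run both buffers at 6.5 to reveal any buffer effect, and swap to HEPES if 8.0 drifts.

Use 50 mL in 250 mL baffled flasks at 28 to 30 °C and 200 to 220 rpm. Stainless steel springs in plain flasks also work well to limit clumping. Grow one seed culture from spores in tryptic soy broth for about 48 hours, disperse it, and inoculate everything at 2 to 5%.

Sample daily for seven to ten days, recording pH and supernatant absorbance at the pigment's peak. Bring samples to the same pH before reading, because some pigments, including actinorhodin, change colour with pH. Measure final biomass by dry weight, since clumps make OD unreliable.

This month, freeze a spore stock in 20% glycerol and run a pilot flask to find the timing and absorbance peak. If the colour stays in the mycelium, try extracting with alkali for actinorhodin or DMSO for indigoidine. If none appears, try R5 or soy flour mannitol broth before testing pH.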